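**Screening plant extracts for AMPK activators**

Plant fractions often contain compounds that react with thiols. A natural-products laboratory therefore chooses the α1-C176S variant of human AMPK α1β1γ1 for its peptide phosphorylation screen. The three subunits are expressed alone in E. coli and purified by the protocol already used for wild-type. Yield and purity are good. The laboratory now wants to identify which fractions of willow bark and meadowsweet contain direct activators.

Set the enzyme's phosphorylation state before screening any fractions. Bacterially expressed wild-type autophosphorylates roughly 60% of its β1-Ser108, whereas C176S carries no detectable phosphate there. Because pSer108 stabilises the drug pocket between the kinase domain and β subunit, untreated mutant can miss salicylate-like activators even though it is functional.

1. Confirm that the replaced cysteine lies two residues after the threonine conventionally called Thr172.
2. Blot equal loads of untreated mutant and wild-type, including CaMKK2-treated wild-type as a positive control. Total α1 and β1 should match. Neither untreated protein should show pThr172, and only wild-type should show pSer108.
3. Establish that the mutant works by adding A-769662 together with AMP, which should activate it synergistically.
4. Prepare the screening stock and its wild-type reference by incubating each with CaMKK2 and MgATP until both pThr172 and pSer108 level off. This is the decisive step. Confirm occupancy by mass spectrometry where possible, as the substitution might affect the pThr172 antibody.
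5. Remove CaMKK2 and check that AMP and A-769662 now each activate alone. Screen the fractions against vehicle controls, with A-769662 on every plate.
6. To ask whether a hit depends on pSer108, return to untreated C176S, which supplies the unphosphorylated state without phosphatase treatment. Incubate a portion with ULK1 and MgATP, initially for 30 minutes, and verify that pSer108 appears without pThr172. Compare activation with a portion incubated without ULK1, using 20 μM A-769662 or 10 mM salicylate as a reference. Include an S108A control, since ULK1 also modifies other sites.

The evidence for this mutant's behaviour is narrow, and wild-type occupancy may vary with culture conditions, so measure your own batches. Do not assume that other substitutions or isoforms behave alike. In particular, the ULK1 step should not be expected to work on β2 complexes.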